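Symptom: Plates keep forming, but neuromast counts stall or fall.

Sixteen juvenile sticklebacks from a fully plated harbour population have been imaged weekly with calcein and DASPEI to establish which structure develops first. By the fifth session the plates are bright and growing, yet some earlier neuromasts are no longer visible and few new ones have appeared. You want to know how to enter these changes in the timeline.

Possible cause: Reapplying DASPEI to a fish may make its neuromasts label inconsistently. The first neuromast on each plate also disappears naturally, so these images cannot separate real loss or delay from missed staining.

Check: This effect has not been quantified, and not every lab sees it. Stain siblings that have never had DASPEI and match them by plate count. If they show more neuromasts, suspect restaining. Agreement clears only the number of exposures you have tested.

Remedy: Keep the plate records, but set aside neuromast scores after each fish's first session. Continue these sixteen on weekly calcein alone, at 0.2% for 10 minutes with two washes.

Rebuild the neuromast series from about four new fish per stage, using a younger clutch for stages already passed. Apply calcein, followed after one to two days by 0.025% DASPEI for 15 minutes. Rinse, photograph and retire each fish. Score segments for calcification and neuromast position, then line the animals up by plate count. Report the resulting sequence as inferred from separate individuals.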